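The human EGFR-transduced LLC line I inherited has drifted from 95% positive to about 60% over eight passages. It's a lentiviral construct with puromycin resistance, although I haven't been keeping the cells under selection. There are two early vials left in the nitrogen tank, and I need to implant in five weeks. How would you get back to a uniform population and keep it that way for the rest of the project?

I'd thaw one early vial, select it in puromycin and bank it, keeping the second frozen. The likeliest cause is that negative or silenced cells have outgrown the rest, and five weeks is enough to recover.

1. This week, thaw the vial, test for mycoplasma and check EGFR by flow. Run a kill curve on parental LLC at 0.5 to 10 µg/mL, choosing the lowest dose that kills everything in three to four days.
2. In week two, select both the thawed and drifted cultures for a week, then restain. Detach with Accutase and include the floating cells.
3. If negatives survive, resistance has become uncoupled from EGFR expression, which is more likely with separate promoters. Sort a few hundred thousand clearly positive cells. Keep them as a pool, since single clones take longer and can grow differently in mice.
4. In week three, freeze five master vials and about twenty working vials at over 95% positive.
5. Expand under selection, remove puromycin for the last passage and confirm expression on implantation day.

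Afterwards, maintain selection and start each experiment from a working vial, using it within five passages. If sorted cells still drift, retransduce with an EF1α-driven EGFR-IRES-puro construct.

Human EGFR is foreign to C57BL/6 mice and can be lost under immune pressure, so stain a few untreated tumours at endpoint too.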